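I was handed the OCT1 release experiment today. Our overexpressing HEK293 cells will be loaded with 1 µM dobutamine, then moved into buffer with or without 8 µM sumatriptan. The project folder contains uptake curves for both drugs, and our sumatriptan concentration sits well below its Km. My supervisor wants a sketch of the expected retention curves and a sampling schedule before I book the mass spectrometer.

My instinct is to draw slightly faster loss with sumatriptan, since S/(Km + S) is small and exchange might help dobutamine out. But that describes only the outer face. Sumatriptan enters the cells and might obstruct export there. If I assume an influx of 200 pmol/min/mg and 5 µL/mg of cell water, it could reach 40 µM inside within a minute.

I will therefore draw the sumatriptan curve above the buffer curve, about twice as high by two minutes and staying near that ratio. The evidence for that size is narrow, and the site of inhibition is unproven, so I need to measure it. Even finding no inhibition of dobutamine uptake would not justify drawing overlapping curves.

I will load for an hour, wash twice, and sample at zero, 20 and 40 seconds, then 2, 5 and 10 minutes. Early points matter because a twofold gap means the controls have already lost at least half their load. I will report treated-to-buffer ratios, run empty-vector cells alongside, and quantify sumatriptan in the same lysates.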